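A protein purifier would naturally assume that lysozyme added to bacteria removes their walls. Yet wall-binding proteins can still swamp the purified product, probably held on fragments that the enzyme could not reach. Digesting after detergent lysis can clear them.

A transporter biochemist might equally trust a reagent labelled "permeant". Too little crosses the cell membrane to modify an inward-facing site, however, and its effect is underestimated until detergent lets it in. Both workers mistake supplying a reagent for delivering it.

Exercise.

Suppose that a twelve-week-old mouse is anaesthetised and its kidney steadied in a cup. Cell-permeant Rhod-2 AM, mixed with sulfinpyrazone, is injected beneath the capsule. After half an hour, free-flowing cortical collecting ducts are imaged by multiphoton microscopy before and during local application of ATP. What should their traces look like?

Solution.

Here too, a reagent must cross intact material, and targets beyond its reach will seem inactive. The dye matches the two reagents, and duct cytoplasm matches their sheltered targets. Expect nearly flat traces, falsely suggesting insensitivity to ATP. This route is known to load proximal tubules while leaving ducts almost blank. Sulfinpyrazone blocks export without rescuing them, so access is probably at fault.

Living tissue rules out the detergent remedy. Instead, infuse dye by micropuncture in or beside a distal tubule, piloting about 10 µM, and confirm duct labelling. Now expect some cells to peak spontaneously at around threefold. Only a change beyond a matched baseline and vehicle control should be credited to ATP.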